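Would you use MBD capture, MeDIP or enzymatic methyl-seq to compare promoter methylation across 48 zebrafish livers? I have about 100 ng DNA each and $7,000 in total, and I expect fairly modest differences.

I would use enzymatic methyl-seq. It works well with 100 ng and measures methylation directly, whereas MBD capture and MeDIP give CpG-density-dependent enrichment that can obscure modest differences.

Your budget is tight at about $145 per liver. Allow roughly $2,500 for libraries and get quotes for 20 Gb per sample, giving perhaps 8 to 10-fold usable coverage. That supports averaging CpGs across promoters, but not detecting small changes at individual sites.

If you have candidate promoters or expect differences below about ten percentage points, sequence amplicons from converted DNA deeply instead. If you need discovery and the quotes are too high, use RRBS, accepting patchier promoter coverage.

Include the kit's conversion controls, and balance groups across batches and by sex, which strongly affects zebrafish liver.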